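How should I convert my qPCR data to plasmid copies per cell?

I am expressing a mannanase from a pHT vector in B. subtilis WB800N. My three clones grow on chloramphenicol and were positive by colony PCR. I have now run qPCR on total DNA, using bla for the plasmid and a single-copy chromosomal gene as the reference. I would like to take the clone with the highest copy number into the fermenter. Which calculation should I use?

First establish that each clone contains free plasmid, by running a miniprep on a gel. Your qPCR can report a copy number even when there is none.

WB800N inherited a pBR322-derived insertion at ispA that genotype lists usually omit. It includes bla, the ColE1 origin, a large part of tetA, and cat with neo inside it. Your target is thus already chromosomal. The vector can also recombine into that region, so a resistant clone may hold only the marker or an integrated cassette. Subtracting the host signal will not fix this, because integrated vector can add bla copies too.

Work in this order, testing untransformed WB800N in parallel.

1. Restreak the clones and run PCR across a vector-mannanase junction to establish that the cassette is present.
2. Test growth on neomycin. Failure suggests that incoming cat displaced the interrupted version, while growth leaves integration possible.
3. Incubate cells with lysozyme at 1 mg/mL for 30 minutes at 37 °C, and isolate plasmid DNA.
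4. Load uncut and digested portions next to your starting construct. Proceed only with clones showing free plasmid and all the predicted fragments, neither of which should appear in the host.
5. If recovery is poor, transform E. coli with the preparation and digest several resulting plasmids. This is less conclusive, as occasional circles excised from the chromosome can give colonies.
6. Freeze the verified clones, and repeat their qPCR with a target absent from the host, such as that junction. With both efficiencies near 100%, copies per reference locus equal 2^(Cq reference − Cq target).

That ratio counts free and integrated cassettes together, and the two can coexist. To detect integration, test chromosome-vector junctions or sequence and assemble de novo, since reference mapping alone misses foreign DNA.

How much yield integration costs is not established, so measure mannanase activity before choosing, and check the plasmid again after fermentation. If you can change hosts, KO7 avoids this homology altogether.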